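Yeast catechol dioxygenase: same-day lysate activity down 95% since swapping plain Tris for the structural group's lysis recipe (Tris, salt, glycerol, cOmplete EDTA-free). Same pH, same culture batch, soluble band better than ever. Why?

My first suspect is the tablet. Even EDTA-free cOmplete can almost abolish a yeast catechol 1,2-dioxygenase's activity, though the mechanism is unknown and it takes a quick test to be sure for yours. Salt can also inhibit, particularly if much lysate goes into the cuvette. Glycerol is unlikely, and a strong band only shows that the protein is soluble.

Lyse a little of the same culture in plain Tris and split it five ways: no addition, salt, glycerol, tablet and all three, at the recipe's concentrations. Assay immediately and after an hour on ice, or your usual exposure time if longer. If the tablet is responsible, make fresh lysate without it, since desalting may not restore activity. Only if fresh, tablet-free lysate is also weak would I try 50 to 100 µM fresh ferrous ammonium sulfate for 30 minutes in air, with an iron-only assay blank, and then consider cleaving or moving the tag.

If nothing hurts when added afterwards, repeat the lysis omitting each ingredient in turn.

Meanwhile, go back to plain Tris and work cold and fast. Assay or purify the same day without freezing, as both storage and freezing can cost activity. If you see proteolysis, test individual inhibitors the same way, avoiding EDTA because this enzyme needs iron.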